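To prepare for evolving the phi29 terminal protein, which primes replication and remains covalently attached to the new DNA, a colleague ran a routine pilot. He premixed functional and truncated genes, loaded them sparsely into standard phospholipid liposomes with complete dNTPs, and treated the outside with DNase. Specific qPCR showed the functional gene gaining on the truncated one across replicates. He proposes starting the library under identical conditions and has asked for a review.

His plan is sound. Membranes become a concern when selection relies on an enzyme's nucleotide product, which can reach neighboring liposomes despite its charge. That situation warrants about 30 mol% cholesterol and a cross-feeding test with separately prepared populations. Here the selected product is a protein that ends up attached to DNA, and every compartment already has its dNTPs, so there is no small product to share.

He should keep his lipids and sparse loading, divide functional by truncated fold amplification to estimate enrichment per round, and proceed with the library.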